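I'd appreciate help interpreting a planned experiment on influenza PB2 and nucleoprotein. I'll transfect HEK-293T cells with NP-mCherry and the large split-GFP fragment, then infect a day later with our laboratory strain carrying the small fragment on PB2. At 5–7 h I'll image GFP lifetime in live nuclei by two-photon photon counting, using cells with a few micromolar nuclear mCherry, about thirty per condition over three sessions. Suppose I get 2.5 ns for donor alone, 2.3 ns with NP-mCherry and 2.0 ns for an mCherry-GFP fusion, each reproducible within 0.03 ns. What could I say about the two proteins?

Let's start by turning the lifetimes into transfer efficiencies. With NP-mCherry we have 1 − 2.3/2.5, or 8%, and with the fusion we have 1 − 2.0/2.5, or 20%. The 0.2 ns drop is about seven times the stated variation, so we have a well-resolved effect.

Could freely diffusing molecules produce it by chance? GFP and mCherry have a Förster radius of about 5 nm. At a few micromolar, typical molecular spacing is roughly 80 nm, and a protein moves less than a nanometre during the donor's excited state. Random transfer would need acceptor concentrations of a few hundred micromolar to reach 8%. We are about a hundredfold below that, so we expect roughly 0.1%, or a few picoseconds. Chance encounters cannot reasonably explain our shift.

Next we should ask what kind of association brings the tags together. PB2 belongs to the polymerase, which sits beside NP on viral ribonucleoproteins, and these are being assembled at 5–7 h. We could therefore get transfer through a shared complex, with or without direct contact between PB2 and the tagged NP. That limits the molecular detail we can claim, but it is still real association. Untagged viral NP will also occupy some neighbouring positions, which weakens the signal and cannot create it.

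We can say that in live infected nuclei, some PB2 lies close enough to NP to bring their tags within about 10 nm, with an apparent FRET efficiency of 8%. This is good evidence that they associate, directly or within the same complex. We cannot infer that 40% of PB2 is bound by dividing 8% by 20%, because the fusion has its own spacing and orientation. Free mCherry at matched concentration would be a useful confirmation, and we should expect it to leave the lifetime near 2.5 ns.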